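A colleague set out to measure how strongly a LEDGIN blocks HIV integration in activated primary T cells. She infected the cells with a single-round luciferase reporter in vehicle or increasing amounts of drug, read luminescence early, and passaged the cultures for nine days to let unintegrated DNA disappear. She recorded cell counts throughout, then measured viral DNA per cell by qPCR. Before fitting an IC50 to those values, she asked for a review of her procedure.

The nine-day wait is the main weakness. Cells expressing viral genes appear to be outgrown, even with a single-round reporter. Vehicle cultures therefore lose proviruses, while cultures with drug-silenced proviruses keep theirs. This can flatten or reverse the dose-response within a week. Normal cell counts do not exclude it, and a more specific assay on her late DNA cannot undo it.

She should repeat the experiment and harvest around day 3, using nested Alu-LTR qPCR normalized to a single-copy gene to count only integrated copies. Her IC50 should come from those values divided by the day 3 vehicle value.

She should then sample the same cultures around day 7 and calculate retention, which is day 7 copies divided by day 3 copies. Treated retention divided by vehicle retention gives the factor by which waiting inflates residual integration. A raltegravir series at matched IC50 multiples provides a reference for reduced integration alone, although high doses can also leave quiet proviruses.

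The outgrowth is inferred from few donors, and day 3 may not be free of it. Neighboring days would help her check.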